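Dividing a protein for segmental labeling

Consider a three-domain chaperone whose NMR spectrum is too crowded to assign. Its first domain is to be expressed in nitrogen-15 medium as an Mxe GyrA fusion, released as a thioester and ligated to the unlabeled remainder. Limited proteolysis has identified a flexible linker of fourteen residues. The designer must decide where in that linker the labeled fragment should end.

Glycine is a good first choice, whether native or introduced where tolerated. Cleavage tables prefer lysine, arginine and glutamine, but at 25–37 °C these can forfeit almost half the labeled fragment to hydrolysis before harvest. Glycine generally preserves about nine-tenths and still releases well in 200 mM MESNA (strongly buffered HEPES, pH 7.4, room temperature, at least 12 hours). This advice covers only this intein in flexible linkers, and findings differ among laboratories. Verify it in unlabeled medium by examining harvested cells for free intein on a thiol-free gel and measuring thioester recovery.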